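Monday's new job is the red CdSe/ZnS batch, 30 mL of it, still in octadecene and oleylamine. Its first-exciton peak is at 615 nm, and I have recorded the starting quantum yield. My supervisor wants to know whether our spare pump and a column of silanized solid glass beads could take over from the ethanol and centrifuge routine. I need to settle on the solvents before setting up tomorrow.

What will actually hold the dots on these nonporous beads? Precipitating them with ethanol will not, since the flocs have no grip of their own. An oil film will, so I must load with something the oil does not mix with. That means methanol, which leaves the octadecene to wet the hydrophobic glass with the dots inside it. Once I see a fixed fluorescent band, I will rinse with more methanol. Ethanol pulls out oil and ligands more strongly, so it gets one short turn afterward, just before I elute with hexane.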